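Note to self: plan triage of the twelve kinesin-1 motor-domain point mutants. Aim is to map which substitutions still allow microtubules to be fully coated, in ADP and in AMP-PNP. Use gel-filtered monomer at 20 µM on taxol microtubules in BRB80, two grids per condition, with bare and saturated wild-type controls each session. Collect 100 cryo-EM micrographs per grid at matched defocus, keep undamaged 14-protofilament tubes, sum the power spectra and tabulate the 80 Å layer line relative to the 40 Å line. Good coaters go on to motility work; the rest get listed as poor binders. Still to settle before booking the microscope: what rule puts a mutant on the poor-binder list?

One motor per tubulin dimer adds a strong 80 Å repeat, so a ratio near the saturated wild-type value is good evidence of coating. Matched defocus and a single protofilament number remove the main imaging and lattice differences, and gel filtration makes aggregated starting material unlikely. At 20 µM, depletion should be minor provided motor comfortably exceeds tubulin.

I have more trouble reading a low ratio. The layer line reports mass held in a regular position on the lattice, so it depends on order as well as occupancy. A head that stays attached but rocks among orientations contributes less than a rigidly docked one. Point substitutions could produce just that behavior, particularly in ADP, where even wild type binds weakly. A crowded tube of mobile heads could then score like a sparsely coated one. More micrographs would only measure the same ambiguous number more precisely, and neither control represents a bound but disordered motor. A fuzzy coat might show in the images, but I wouldn't trust myself to quantify it against 20 µM free protein.

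Since the list is meant to describe how much motor binds, entry needs a measurement that ignores orientation. Co-sedimentation supplies that, and only the low scorers need it. I would use the same buffer, nucleotide and 20 µM motor with a few micromolar polymerized tubulin, then quantify motor per dimer in the pellet on a gel, alongside wild type and subtracting a no-microtubule blank. Each comparison should be within one nucleotide, so ordinary weak ADP binding isn't counted as a defect.

I would book the microscope with this rule. Mutants whose ratios match saturated wild type within grid-to-grid scatter pass for that nucleotide, and the rest are pelleted. A mutant is listed as a poor binder, in that nucleotide, only if its bound amount also falls below wild type beyond replicate scatter. If it pellets near one head per dimer despite a weak line, it is recorded as coated but probably disordered, and goes on to motility.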